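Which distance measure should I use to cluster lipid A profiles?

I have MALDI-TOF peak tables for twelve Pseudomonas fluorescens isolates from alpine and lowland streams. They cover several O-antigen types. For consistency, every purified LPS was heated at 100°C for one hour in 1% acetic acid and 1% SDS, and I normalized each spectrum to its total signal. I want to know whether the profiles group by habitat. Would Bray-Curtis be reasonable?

Bray-Curtis is reasonable once you know that each table represents its isolate. Identical treatment does not ensure equal release of lipid A, even within a species. Some LPS can require about four times as much acid, detergent and time. What escapes from a poorly cleaved sample may be atypical, yet the spectrum looks fine because intact LPS hardly registers. Normalizing then hides the low yield, and your clusters could partly reflect ease of cleavage.

There is too little evidence to say which isolates will resist, and O-antigen type is only a hint. Spend a couple of days and some spare LPS on all twelve.

1. Repeat your treatment on a small scale, including a strain that you know cleaves well.
2. For each isolate, load three SDS-PAGE lanes with treated LPS, the same quantity untreated, and a tenth of that quantity untreated. After silver staining, a treated ladder dimmer than the third lane means roughly nine-tenths or more has been cleaved. For rough isolates, track the intact band or use thin-layer chromatography.
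3. Wherever the ladder remains, go to 2% acetic acid with 2% SDS at 100°C and collect gel samples at one, two, three and four hours. If it still remains, do the same with 4% of both. This is the step that finds what the isolate really needs.
4. Remake those samples under the mildest successful conditions. Leave the others alone, since overtreatment degrades lipid A.
5. Confirm each remade profile with a separately purified LPS batch, heated in 1 M acetic acid at 100°C for 1.5 to 4 hours. The spectra should agree closely.
6. Inspect for missing acyl chains and for drops of 80 Da (phosphate) or 131 Da (aminoarabinose). Two acid procedures can share artifacts, so compare an easily cleaved isolate at standard and increased strength.

Then cluster the validated tables, labeling each isolate with its conditions so that any grouping by treatment is visible.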